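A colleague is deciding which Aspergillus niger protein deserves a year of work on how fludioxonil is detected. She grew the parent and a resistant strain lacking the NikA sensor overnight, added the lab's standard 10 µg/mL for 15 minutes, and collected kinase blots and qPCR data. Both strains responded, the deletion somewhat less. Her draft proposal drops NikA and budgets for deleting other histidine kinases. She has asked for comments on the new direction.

Most people would start as she did, with one standard dose and the expectation that a resistant mutant will be silent if the sensor matters. But resistance describes growth, and excess drug can trigger acute signaling by another route. Her experiment may therefore understate NikA's role. The choice of protein should wait for the following work, above all the first three steps.

1. Determine the concentration that cuts the parent's growth by 90%, its IC90, and divide each dose by it. If it is near 0.1 µg/mL, her treatment was a hundredfold excess. A plate estimate is only approximate for flasks.
2. Expose both strains to vehicle and about 1, 10 and 100 times the IC90. The working prediction for fludioxonil is a flat mutant at 1 and 10 times, with partial induction at 100 times.
3. Decide whether NikA is required at the lowest doses that clearly activate the parent, and record that range.
4. At the top dose, test deletions of the response regulator SskA and the kinase SakA. Loss of induction in both would suggest that the extra input enters at or above SskA.
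5. Collect phosphorylation and transcript data throughout. Use each strain's vehicle sample and the untreated parent as references, since resting phosphorylation can rise without a matching rise in transcripts.
6. Score growth separately, because downstream mutants can lose induction and remain sensitive.
7. Apply osmotic shock to an unresponsive sensor mutant to establish that its pathway still works.

The hundredfold figure rests on limited evidence and may not transfer to her species. She should titrate in her own cultures and repeat this if their age, medium or treatment time changes. If the mutant is silent at low, active doses, NikA belongs in the proposal. Searching for other inputs would then address a separate question, the unexplained high-dose bypass.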